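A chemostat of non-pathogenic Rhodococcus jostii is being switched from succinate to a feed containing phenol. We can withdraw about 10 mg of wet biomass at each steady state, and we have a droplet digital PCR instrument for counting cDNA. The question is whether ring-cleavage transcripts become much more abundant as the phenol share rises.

Counted copies scale with transcripts present, multiplied by the fraction recovered and the fraction still amplifiable. Digital counting cannot restore either loss. Steel beads tend to compromise recovery or integrity, so open the mycolic acid-coated cells enzymatically. Give each pellet 100 µL of detergent-free lysozyme at 40 mg/mL for an hour at 37 °C. Purification must preserve both fractions too, so follow with a silica column kit, as TRIzol rarely leaves usable RNA after this digestion. Experience comes from RT-qPCR work in one laboratory, so confirm sharp ribosomal bands before making droplets.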